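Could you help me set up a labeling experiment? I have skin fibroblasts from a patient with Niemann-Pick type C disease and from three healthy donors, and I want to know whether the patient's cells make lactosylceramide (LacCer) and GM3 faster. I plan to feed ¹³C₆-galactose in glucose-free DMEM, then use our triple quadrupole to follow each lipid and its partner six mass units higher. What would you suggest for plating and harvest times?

Change your transition list and your medium first. In skin fibroblasts, most labeled LacCer and GM3 contains two labeled hexoses, even when glucose is plentiful. Your proposed M+6 channels would miss over two thirds of the labeled molecules. Set singly charged precursors at both +6.02 and +12.04, and add the two signals.

Leave the glucose in, too. Removing it seems a way to protect the tracer from dilution, but it may sacrifice much of your labeling.

Seed 100,000 cells per well in 12-well plates. The following day, replace the medium with fresh regular DMEM containing 25 mM glucose and 2.5 mM ¹³C₆-galactose. Collect wells at 8, 16, 24 and 36 hours, and extract 30–50 µg of protein's worth of each sample for LC-MS/MS.

Healthy lines make these lipids at different rates, so harvest all three donors alongside the patient. Plot M+6 plus M+12 per milligram of protein against time, and judge the patient's curve against the spread of the three controls.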